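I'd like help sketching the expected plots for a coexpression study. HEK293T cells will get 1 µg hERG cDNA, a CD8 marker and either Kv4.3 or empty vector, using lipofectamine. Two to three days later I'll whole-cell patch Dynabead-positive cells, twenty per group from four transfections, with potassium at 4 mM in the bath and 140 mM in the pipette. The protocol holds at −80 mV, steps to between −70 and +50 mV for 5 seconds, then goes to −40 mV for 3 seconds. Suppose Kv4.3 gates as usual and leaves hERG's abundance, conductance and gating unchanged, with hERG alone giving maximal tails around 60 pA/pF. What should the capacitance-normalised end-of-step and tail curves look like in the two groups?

I'll start with hERG alone. Potassium reverses near −90 mV, so both step and tail currents are outward. Depolarisation activates hERG but increasingly inactivates it, making the end-of-step current rise and then fall with voltage. At −40 mV, inactivation lifts much faster than the channels close, so the peak tail reports how many were activated.

The pipette sums every current, so I wonder whether Kv4.3 could masquerade as extra hERG. Its early peak could reach hundreds of pA/pF, but it inactivates over tens to hundreds of milliseconds, leaving very little after 5 seconds. If roughly 1% of a 300 pA/pF peak persisted, that would add 3 pA/pF, noticeable mainly at the most positive steps, where hERG is small. Returning to −40 mV barely activates Kv4.3, so it should add almost nothing to a 60 pA/pF tail.

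What about leak and native HEK293T currents? A 2 GΩ seal on a 15 pF cell passes roughly 1 pA/pF at −40 mV. Native outward currents may lift the positive end of the step curve somewhat, but both backgrounds are shared between groups, and neither produces a large, slowly decaying tail.

I would therefore draw essentially overlapping curves for the two groups. The end-of-step curves are bell-shaped, rising from about −50 mV, peaking around 0 to +10 mV at roughly 30 to 50 pA/pF, and falling substantially by +50 mV, where Kv4.3 might add a slight lift. The tail curves are sigmoidal, near zero at −70 mV, half-maximal at roughly −25 to −5 mV depending on temperature, and levelling off at about 60 pA/pF by +20 to +30 mV. The obvious difference belongs in the raw traces, as a fast outward spike at the start of the stronger steps in Kv4.3 cells.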